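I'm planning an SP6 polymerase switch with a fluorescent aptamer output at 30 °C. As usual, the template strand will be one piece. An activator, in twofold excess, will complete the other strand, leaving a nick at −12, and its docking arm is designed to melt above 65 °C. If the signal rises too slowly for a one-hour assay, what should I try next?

Most people would blame poor annealing, but excess activator with so stable an arm makes that unlikely.

I would look at where the pieces meet. When an enzyme's recognition site contains a backbone break, its activity can depend on which strand is broken, even with every base paired. Your break is in the non-template strand, so you could be losing speed and blaming the aptamer.

For T7 polymerase at 30 °C, a non-template nick at −12 roughly doubles response times, whereas a template nick behaves much like an intact promoter. The reason is unsettled, and for SP6 this is only a suspicion.

So try the mirror design next. Make the non-template strand continuous, end the template strand at −12, and let the activator supply the rest. Run both versions with intact and activator-free controls, using one transcript and one enzyme batch, and compare early slopes. If SP6 shares the preference, the new version should rise faster, and that is the one to keep.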